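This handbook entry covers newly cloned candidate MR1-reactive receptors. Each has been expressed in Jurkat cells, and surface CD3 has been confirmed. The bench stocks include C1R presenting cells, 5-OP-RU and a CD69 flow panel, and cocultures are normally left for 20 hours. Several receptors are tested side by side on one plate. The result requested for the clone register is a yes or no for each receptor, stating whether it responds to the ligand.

Overnight coculture is customary, but it can blur sensitivity rankings because weak receptors catch up as CD69 plateaus. Rankings therefore call for about 4 hours. The register asks only whether a receptor responds, so keep the usual schedule.

1. Coculture with ligand-treated C1R cells for 20 hours, which gives slow responders time to appear.
2. Include vehicle and receptor-negative controls to establish background, and anti-CD3 to confirm responsiveness.
3. Measure CD69 on live, CD20-negative cells to exclude C1R.
4. Enter yes for clear induction above background, without ranking, since late brightness may not reflect sensitivity.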